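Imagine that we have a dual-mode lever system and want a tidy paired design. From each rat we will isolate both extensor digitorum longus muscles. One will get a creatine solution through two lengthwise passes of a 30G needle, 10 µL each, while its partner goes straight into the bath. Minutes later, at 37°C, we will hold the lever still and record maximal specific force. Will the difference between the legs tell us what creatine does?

It won't, because the legs differ in two ways. One has received creatine, and that same one has been through an injection. Pairing removes variation between animals, but it leaves the injection entirely on one side.

And that matters a great deal. Make those two passes with an empty needle and you lose about three tenths of maximal specific force, possibly because each track cuts across many slanting fibers. A substance that did nothing would appear to weaken rat after rat.

So give the partner saline, using the same path, grip and timing. Now both sides carry the same burden. Expect that saline side to deliver around 70% of what you normally see, and stimulate at 100 to 200 hertz, where damage shows clearly.

Then set aside some additional pairs, with one muscle untreated and the other given dry passes, all on the same clock. Those pairs show the price of the procedure, and comparing saline with dry passes shows any price of the fluid. For creatine's effect, subtract the saline leg from the creatine leg.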